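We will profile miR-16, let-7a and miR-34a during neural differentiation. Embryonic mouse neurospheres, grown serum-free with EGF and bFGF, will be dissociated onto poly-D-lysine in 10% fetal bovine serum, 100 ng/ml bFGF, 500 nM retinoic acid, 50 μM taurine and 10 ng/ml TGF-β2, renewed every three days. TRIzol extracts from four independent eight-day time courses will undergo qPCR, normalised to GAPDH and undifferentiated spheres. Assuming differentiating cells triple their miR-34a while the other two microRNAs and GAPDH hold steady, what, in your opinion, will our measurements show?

Your measurements should show miR-34a rising about threefold relative to undifferentiated spheres, with miR-16 and let-7a staying close to onefold. With efficient amplification, that is a fall of about 1.6 cycles in the GAPDH-normalised Ct for miR-34a and no consistent shift for the other two.

GAPDH is steady by your assumption, so it corrects for RNA input without distorting the ratios. A 1.6-cycle change is well above the usual technical scatter of a few tenths of a cycle, and four independent time courses should ordinarily resolve it.

Because miR-34a is associated with apoptosis, I considered whether cells killed by dissociation or the switch to retinoic acid might inflate the rise. They would have to supply a substantial share of the extracted RNA and be strongly enriched for miR-34a. As a rough illustration, if they supplied 5% of the RNA, they would need about fortyfold enrichment to produce a tripling on their own. That is implausible here. Death from dissociation comes mostly in the first day or so, serum and bFGF support survival, and dead cells detach, lose their RNA and are discarded at medium changes. The extracts will be dominated by living, attached cells, particularly at the later time points.

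The design should therefore recover the change you describe: a selective increase in miR-34a, approaching threefold as the cultures differentiate, alongside flat miR-16 and let-7a profiles.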